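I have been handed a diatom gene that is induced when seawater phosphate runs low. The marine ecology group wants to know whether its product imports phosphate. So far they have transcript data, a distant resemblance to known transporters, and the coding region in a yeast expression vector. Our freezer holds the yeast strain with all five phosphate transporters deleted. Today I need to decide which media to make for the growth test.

Normally I would offer inorganic phosphate alone, but that makes one foreign protein feed the entire cell, and a weak importer could look dead. I will sustain the yeast with 1 mM glycerol-3-phosphate in preculture, wash and starve it for four hours, then plate on 0, 0.1, 1 and 10 mM phosphate, both with and without that supplement. Outgrowing the empty vector only on supplemented plates would suggest weak transport, provided the advantage requires phosphate. Few proteins have been tested this way, so I would verify it by radiotracer uptake.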